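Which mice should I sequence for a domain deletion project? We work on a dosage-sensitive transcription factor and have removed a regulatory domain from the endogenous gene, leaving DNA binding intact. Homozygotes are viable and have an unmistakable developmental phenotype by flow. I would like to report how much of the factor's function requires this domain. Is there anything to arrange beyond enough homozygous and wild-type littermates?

Yes, breed deletion-over-null mice now, and let protein abundance determine your main comparison. When a domain helps turn down its own gene, deleting it can push the protein to twice or three times normal. Homozygotes then have a weaker factor but more of it, and an unmistakable phenotype can still be a partly rescued one.

1. Get a null allele and mate Δ/+ with +/−. Expect Δ/−, +/−, Δ/+ and +/+ pups in equal proportions. Keep intercrossing Δ/+ for Δ/Δ, and arrange a full knockout reference, made conditionally if it is lethal.

2. Hold off on libraries until you have measured the factor by intracellular flow in cells of matching stage. Your antibody must recognize a part you kept. Using geometric mean intensities, compute R = (mutant − null)/(wild type − null). If the transcript rises too, feedback is plausible.

3. Pick Δ/− or Δ/Δ, whichever puts R closest to one, for your principal flow and RNA-seq contrast with +/+. This is the decision that matters most. At a homozygous R of roughly two or above, it will probably be Δ/−. If R is only a little raised, one copy may fall short, so test Δ/− against +/− as well. If R is unchanged, your homozygotes are enough.

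4. Examine development in both mutants. Compensation is supported when Δ/− has less protein and fares worse while +/− stays about normal. Should Δ/− also overexpress, say that you may still be underestimating the defect. Some outcomes may be identical at either dose.

5. Confirm that stages match before dividing by the knockout effect, because an earlier arrest inflates that figure. Isolate severely affected cells with markers independent of your factor, and compare their overall transcriptomes or chromatin. Present knockout-only genes on their own, since either stage or retained mutant function could explain them.

This guidance comes from a single factor, for which loss of self-repression was only inferred. Repeat the staining for every allele you make.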